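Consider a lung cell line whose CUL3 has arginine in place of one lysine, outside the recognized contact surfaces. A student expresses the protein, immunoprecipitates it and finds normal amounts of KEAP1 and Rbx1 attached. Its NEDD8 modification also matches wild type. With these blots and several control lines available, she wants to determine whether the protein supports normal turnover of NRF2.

The substrate appears in none of her measurements. To see why that matters, take a simple model in which NRF2 is made at rate p and removed with rate constants k through this ligase and b through other routes. Its steady level is

S = p/(b + k).

Roughly, k is proportional to A × R × T, where A is assembled, neddylated ligase, R is substrate recruitment and T is ubiquitin transfer. Her blots report A. Calling the variant neutral assumes that R and T are unchanged, yet even a conservative, remote scaffold substitution can apparently reduce R. Thus k could approach zero with A intact. Each necessary experiment follows from this.

1. Since S reflects k, measure normalized NRF2 with vector, wild type and variant, matching cullin and KEAP1 expression. Calculate (S_vector − S_variant)/(S_vector − S_wild-type), which is one for normal behavior and zero for no effect. Titrate first, because the denominator must be clearly positive and saturation conceals differences.

2. To isolate R, the crucial missing term, immunoprecipitate KEAP1 in each condition and divide recovered NRF2 by recovered KEAP1. Below saturation, this quotient scales with R × S, so rising S can offset falling R. Equalize S beforehand by brief proteasome inhibition.

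3. Locate the fault. Normal A with low R implicates capture. Normal A and R with failed degradation directs attention to T.

4. Removing the ligase raises S by a factor of 1 + k/b, so an already inactive ligase gives no rise. Deplete CUL3 and KEAP1 separately in the lung line and controls, verifying depletion. KEAP1 recognition needs no priming kinase, so there is none to inhibit. In an unresponsive line, also sequence KEAP1 and the NRF2 degrons.

5. Because p also sets S, measure mRNA, half-life and ubiquitination, with degron-mutant NRF2 as a negative control. Restore wild-type CUL3 to test causation.

The model shows what is possible. Direct evidence for such variants is sparse, so steps 2 and 4 must be measured for hers.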